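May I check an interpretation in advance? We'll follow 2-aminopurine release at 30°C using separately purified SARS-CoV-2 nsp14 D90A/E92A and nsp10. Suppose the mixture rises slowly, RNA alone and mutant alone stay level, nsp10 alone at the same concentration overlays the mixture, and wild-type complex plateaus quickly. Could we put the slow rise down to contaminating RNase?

Signal from a nominally inactive enzyme can be its own, since weak catalysis builds up over time. This mutant can show nsp10-dependent activity, though other labs find none by FRET or gels, so each preparation needs checking.

That explanation requires the signal to depend on the mutant being there. In your scenario, the whole rise occurs without it, and nsp10 is not itself a nuclease. Your wells would already have supplied the check, and the ordinary reading would hold: the nsp10 stock most likely carries an RNase. Repurify or replace it, and repeat the assay.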